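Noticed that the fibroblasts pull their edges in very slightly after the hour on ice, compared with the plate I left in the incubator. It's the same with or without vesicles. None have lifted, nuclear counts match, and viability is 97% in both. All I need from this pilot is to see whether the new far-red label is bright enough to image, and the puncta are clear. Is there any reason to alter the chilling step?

No, I'd leave the chilling step as it is. Slight edge retraction is a normal response of fibroblasts to cold, and it happens with or without vesicles. With no lifting, matching nuclear counts and 97% viability, I have no sign of damage, and the clear puncta tell me the label is bright enough.

I'll record the exposure and illumination settings, save a no-vesicle image at those settings for background, and move on to the real experiment.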